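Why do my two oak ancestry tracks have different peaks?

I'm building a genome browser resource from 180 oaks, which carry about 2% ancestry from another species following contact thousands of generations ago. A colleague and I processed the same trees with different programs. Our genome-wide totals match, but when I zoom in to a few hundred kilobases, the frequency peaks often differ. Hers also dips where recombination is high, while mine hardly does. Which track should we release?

Release both, labeled with the resolution at which they agree. Matching totals say little about local accuracy. When introgression is ancient and uncommon, programs miss different short fragments, and pooling trees won't fill in consistent omissions. Weak agreement below a megabase is unsurprising, and you may need several megabases for a good match.

To measure this, sample both tracks at the same evenly spaced positions and run a maximal overlap Haar wavelet transform on each chromosome. This contrasts neighboring blocks at successively doubled widths. Correlate the two sets of coefficients at each width, weight by chromosome length, and get error bars with a leave-one-chromosome-out jackknife. Set the browser's default resolution where the correlation becomes high. Don't borrow a cutoff, since little is known about how well these distances transfer between species.

Next, repeat the calculation against recombination, trying mean posteriors and several calling thresholds. Her dips may reflect fragments being shorter and harder to spot where crossovers are frequent. Warn users against reading selection into any fine-scale negative correlation that depends on the program or threshold.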